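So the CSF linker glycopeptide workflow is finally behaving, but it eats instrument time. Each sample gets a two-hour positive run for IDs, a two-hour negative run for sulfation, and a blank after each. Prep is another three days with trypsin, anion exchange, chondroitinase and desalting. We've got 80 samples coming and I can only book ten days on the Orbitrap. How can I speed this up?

I'd drop the routine negative run, give each sample one shorter positive run, and replace the blanks with quick washes. Ten days allows three hours per sample including overheads, and your two analytical runs alone take four.

One positive run can give both the peptide and its sulfate count. Sulfate falls off readily during HCD but largely survives gentle nanospray, at around 1.8 kV, so identify the peptide from the fragments and count sulfates from the intact precursor mass. Source loss can differ between instruments and response varies between forms, so first check in your existing paired runs that both polarities rank samples alike. Also overlay precursor traces 79.957 Da apart. Separate peaks support real glycoforms, while a lighter form that exactly tracks a heavier one may be a source fragment. If that is substantial, soften the source.

I'd budget the 240 hours like this:

- Allow 160 hours for samples, each with a 60-minute gradient, 30 minutes for loading and equilibration, and a 30-minute wash cycle. Compress the empty parts of the gradient first.
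- Spend 20 hours on a pooled QC and a blank every ten samples.
- Use 30 hours for long runs of pools to build an ID library, plus negative runs on about eight representative samples if you need to locate the sulfates.
- Keep 30 hours for failures and reruns.

Before the booking, test the short method on pooled CSF, followed by a wash and a blank. If your main glycoforms remain resolved and carryover is below about 1%, go ahead. If they coelute, lengthen that part of the gradient so you can still tell them from source fragments.

If the polarities disagree even with a gentle source, or you need negative data on everyone, reverse the plan. Identify on pools and quantify every sample in negative mode by accurate mass and retention time, keeping the LC conditions identical. I'd avoid polarity switching, which spends cycle time you need for weak precursors.

Prep needn't cost any instrument time if you finish it beforehand. Move anion exchange and desalting to 96-well plates, keep trypsin overnight, and check on a pool whether three hours of chondroitinase at 37 °C is enough. Two plates should take about a week. Balance groups across plates, include pooled CSF on each, randomize injections, and freeze half of each finished sample so a failed run never means another prep.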